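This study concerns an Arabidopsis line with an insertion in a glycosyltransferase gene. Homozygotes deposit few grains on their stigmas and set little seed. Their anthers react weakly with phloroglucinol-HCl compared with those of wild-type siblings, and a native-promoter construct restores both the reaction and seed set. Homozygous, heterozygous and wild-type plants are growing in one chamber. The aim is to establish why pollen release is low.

The primary analysis will examine anther opening and anther contents directly, in at least three biological replicates per genotype. Toluidine blue sections of buds and fresh flowers will cover anther stages 11 to 13. We will score septum opening, expected at stage 12, and stomium opening, expected at stage 13, and record pollen at every stage to catch late losses. Intact anthers will receive Alexander stain, with purple grains scored as containing cytoplasm and green, collapsed grains as aborted.

The following rules will determine the conclusion.

- Anthers that remain closed or open late with pollen inside will be classed as having defective dehiscence.
- Anthers that open on schedule but contain collapsed grains will be classed as showing pollen abortion, and their staining will be reported as a separate trait.
- Without these observations, the cause will be reported as undetermined, and neither explanation will be called likely.

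Phloroglucinol intensity will not enter this decision. The reagent mainly detects coniferaldehyde residues, and its signal can almost vanish from lignified anthers that open normally. How commonly this happens is unknown. Complementation is also excluded, because restoring a gene restores its effects whether or not one causes another.

Three secondary analyses will follow.

1. Surviving pollen will be assessed by the proportion with three DAPI-stained nuclei and the proportion germinating in vitro.
2. Endothecium autofluorescence will be imaged in cleared anthers at identical confocal settings, using 405 nm excitation and 420–530 nm emission. Given the weak stain, retained fluorescence will suggest altered composition, and diminished fluorescence will support reduced deposition. Any firm claim about composition will require chemical analysis.
3. Mutant pistils will receive wild-type pollen, with failed seed set indicating an additional female defect. Heterozygotes will then be crossed reciprocally with wild type, and heterozygous progeny significantly below 50% will indicate a gametophytic effect through the heterozygous parent.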